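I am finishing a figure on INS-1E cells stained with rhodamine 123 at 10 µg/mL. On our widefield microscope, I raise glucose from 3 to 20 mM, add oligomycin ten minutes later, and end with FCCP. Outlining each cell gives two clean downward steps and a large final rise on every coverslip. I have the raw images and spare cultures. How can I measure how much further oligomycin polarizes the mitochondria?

The usual approach reads each whole-cell drop as hyperpolarization, but it assumes that quenching keeps mitochondrial fluorescence constant, and oligomycin can break that assumption. Mitochondria supply at least ten times more light than the cytosol, so 5% dimming can resemble a halving of cytosolic dye. Your entire second step could be artifact, despite its reproducibility and the FCCP response. Normalizing will not fix it.

1. Check that your images resolve nuclei and mitochondria. Otherwise, leave that step uninterpreted and repeat. Load 10 µg/mL dye for 30 minutes at 37°C, wash, and image at 60×, NA 1.4, and about 0.2 µm per pixel. Record baseline, glucose, oligomycin, and 1 µM FCCP.
2. Spatially high-pass filter the series to retain mitochondria and remove diffuse light.
3. Make a maximum projection of all filtered frames, and draw nuclear regions where no mitochondrion ever appears.
4. Measure these regions in unfiltered, background-subtracted images and divide by baseline. This is your semiquantitative potential readout. It falls with hyperpolarization and must rise with FCCP.
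5. Overlay nuclear, filtered mitochondrial, and whole-cell traces. **If only the last two fall, your second step is not evidence of hyperpolarization.**
6. Confirm in fresh cells equilibrated for 2–3 hours with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar. Keep these present throughout while repeating glucose and oligomycin.
7. Record 20 minutes of TMRM decay in valinomycin, antimycin, and oligomycin. Step potassium to 80 mM, then fully depolarize with paraformaldehyde and gramicidin in high potassium.
8. Calculate millivolts using a kinetic dye-redistribution model with measured mitochondrial volume fraction and dye binding.

Expect roughly 40 mV from glucose and possibly nothing more from oligomycin, although real responses can occur. A plateau suggests a nearly maximal potential and does not mean ATP synthesis was absent.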